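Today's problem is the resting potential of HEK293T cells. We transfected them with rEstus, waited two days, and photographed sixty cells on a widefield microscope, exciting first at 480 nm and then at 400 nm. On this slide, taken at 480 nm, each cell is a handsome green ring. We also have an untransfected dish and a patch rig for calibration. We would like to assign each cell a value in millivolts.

You will be tempted to circle each cell. But those dark centers can contain sensor, probably in acidic organelles, that shines at 400 nm and ignores membrane voltage. It swells your denominator by a different amount in every cell. Near rest, a tenth more F400 means roughly 10 mV of false depolarization. The untransfected dish cannot rescue you, because it has no sensor.

So measure the ring alone. Skip the first second of illumination, then trace a band on the 480 nm image, just as wide as the rim. Lay it over the 400 nm image and erase any stretch touching an internal spot. From those same pixels, calculate R = (mean F480 − background480)/(mean F400 − background400), taking special care over the 400 nm background.

Treat your clamped cells identically, with matching optics and pH, fit a Boltzmann curve, and read voltages from it, avoiding the plateaus.

The evidence for this choice of region is qualitative, so try widening your band inward. If R drops, you are collecting interior signal and should keep it narrow.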